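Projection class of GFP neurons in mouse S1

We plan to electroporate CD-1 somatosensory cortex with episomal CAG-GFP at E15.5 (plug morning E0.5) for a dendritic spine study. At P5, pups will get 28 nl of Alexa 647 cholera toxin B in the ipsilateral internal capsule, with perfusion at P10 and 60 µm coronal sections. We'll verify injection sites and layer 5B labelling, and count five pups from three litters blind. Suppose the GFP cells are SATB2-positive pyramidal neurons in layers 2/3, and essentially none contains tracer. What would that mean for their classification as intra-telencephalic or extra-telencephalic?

An empty cell only means something if it could have been filled, so I'd first ask whether the tracer had a fair chance. Twenty-eight nanolitres won't necessarily cover the whole internal capsule, and its fibres are topographically arranged. However, you are verifying both the injection and layer 5B labelling. Labelled 5B cells beneath the GFP patch show that you hit the descending axons from that piece of cortex, and five days is ample for transport.

The GFP cells are also younger than those 5B neurons, so could their axons simply have missed the injection by arriving late? That would matter if upper-layer neurons later sent a substantial projection to the thalamus, brainstem or cord, but they don't in normal mouse S1. Their long axons go to other cortical areas, across the callosum and sometimes to the striatum, all within the telencephalon. Injecting at P5 also precedes much of the pruning of exuberant descending branches, which makes it a reasonably generous test. An occasional labelled cell could reflect spill into the striatum or overlying white matter.

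SATB2 alone would be weak evidence, since some deep-layer neurons with subcerebral projections express it too, especially early on. Here it comes with pyramidal morphology, a layer 2/3 position and the expected birthdate, and those agree. The electroporation does select what you see, because most extra-telencephalic neurons are born before E15.5 and the episomal plasmid dilutes out in progenitors that keep dividing. That explains why tracer-positive GFP cells are so scarce. It would undermine a claim about all S1 neurons, but you only need to classify the ones whose spines you will measure.

I would call them layer 2/3 intra-telencephalic neurons, with high confidence. The tracing supports what their position and birthdate already predict, and although it doesn't identify their particular cortical targets, the classification doesn't require that. Five pups from three litters, counted blind, is enough for so clear a result, so go ahead with the spine study.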